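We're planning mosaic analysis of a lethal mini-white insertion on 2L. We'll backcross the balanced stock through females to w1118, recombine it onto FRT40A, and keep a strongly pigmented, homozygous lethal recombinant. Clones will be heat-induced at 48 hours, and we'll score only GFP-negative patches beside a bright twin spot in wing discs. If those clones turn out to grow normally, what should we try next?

Many people would blame poor flippase induction, but a twin spot beside each scored clone shows that recombination occurred.

I would look further back, to where a chromosome was chosen by properties that more than one insertion could supply. Whenever such insertions travel together, opportunities for crossing over let you keep one and lose the other. Asking for the strongest marker makes the loss more likely if the desired insertion is the weak one.

Your backcross and your FRT cross both offer that opportunity. If the stock has a darker, lethal passenger, you could make perfectly good clones that are wild type for your gene, and wrongly decide that growth doesn't need it. Your stock may have no passenger, but one can accompany jeb[k05644]: orange eyes mark the real allele, red eyes mark the other insertion, and each is homozygous lethal.

So try a junction PCR before changing the clone protocol. Put one primer in the transposon and one in your gene, and test the recombinant, the original stock and w1118, alongside internal transposon and genomic reactions. If the recombinant lacks the junction, return to the original stock. Isolate every shade, including the palest, and genotype founders after breeding. Backcross positives until they give one pigmented shade, then rebuild the FRT chromosome and genotype it again.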